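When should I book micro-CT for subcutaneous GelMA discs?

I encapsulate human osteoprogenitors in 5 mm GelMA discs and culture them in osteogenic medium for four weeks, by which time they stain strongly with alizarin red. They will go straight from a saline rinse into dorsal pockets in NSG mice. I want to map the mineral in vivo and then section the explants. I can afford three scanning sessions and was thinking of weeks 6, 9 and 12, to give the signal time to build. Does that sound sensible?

Move those sessions to weeks 1, 2 and 3, and collect the explants by week 3. Your protocol includes no BMP-2 or other osteoinductive factor, and without one, mineral formed in culture can be resorbed under the skin. Expect little or none from about week 5, so all three of your proposed scans could be blank. If your schedule came from a paper, check whether its implants received BMP-2.

To help the discs show up early, give them supersaturated calcium and phosphate for the first three days of induction. Confirm visibility by CT before surgery, although a bright disc tells you nothing about how long it will last.

The evidence on timing is thin, so try to scan a few pilot mice weekly through week 5, with a fixed threshold and a hydroxyapatite phantom. Multiply mineralized volume by mean mineral density, then divide by each disc's baseline value. Set your endpoint before that ratio drops substantially, and confirm mineral histologically.

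If you really need mineral at week 12, add BMP-2 at implantation.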